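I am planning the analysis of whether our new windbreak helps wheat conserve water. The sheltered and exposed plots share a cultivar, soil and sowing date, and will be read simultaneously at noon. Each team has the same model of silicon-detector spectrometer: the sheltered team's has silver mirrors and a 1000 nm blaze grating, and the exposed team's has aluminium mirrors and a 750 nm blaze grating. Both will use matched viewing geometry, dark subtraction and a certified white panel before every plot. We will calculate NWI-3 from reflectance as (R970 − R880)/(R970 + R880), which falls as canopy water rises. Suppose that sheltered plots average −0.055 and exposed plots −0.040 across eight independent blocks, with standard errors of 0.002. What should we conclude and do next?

Your difference of 0.015 is about five times its standard error, so chance is an unlikely explanation, and its direction fits wetter sheltered canopies. Simultaneous readings and matched geometry deal with changing sunlight and viewing angle. However, every sheltered reading comes from one instrument, so the interpretation depends on the white panel making the two spectrometers equivalent.

For simple throughput differences, it does. Aluminium's reflectance dip in the near infrared and the gratings' different efficiencies multiply the panel and canopy signals equally, so they cancel. Light recorded at the wrong wavelength would not cancel, because the panel and the wheat have different colours.

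Is there a route for such light? A grating sends second-order 485 nm light to the 970 nm position, and 440 nm light to 880 nm, unless an order-sorting filter blocks it. You haven't mentioned one. A 1000 nm blaze is efficient in second order near 500 nm, whereas a 750 nm blaze peaks near 375 nm. Silicon also responds weakly at 970 nm, making that channel especially vulnerable in the sheltered team's instrument.

The panel reflects blue strongly, while wheat absorbs most of it. Leakage would therefore inflate the reference much more than the canopy signal, lowering the calculated R970 and making sheltered wheat look wetter. Contamination at 880 nm would offset this, but probably only partly. Your indices correspond to R970/R880 ratios of 0.896 and 0.923, so a net bias of just 3% would produce the whole effect, and it would repeat in all eight blocks.

With proper filters fitted, I would favour a real canopy difference. Without them, I would think the artefact at least as likely.

You should therefore hold off crediting the windbreak. Have both teams read the same sheltered and exposed plots side by side, with and without a long-pass filter cutting on near 700 nm, taking fresh white references for each configuration. If both filtered instruments retain the gap, you have good evidence of greater canopy water under shelter. If it vanishes, the original contrast came from the optics.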